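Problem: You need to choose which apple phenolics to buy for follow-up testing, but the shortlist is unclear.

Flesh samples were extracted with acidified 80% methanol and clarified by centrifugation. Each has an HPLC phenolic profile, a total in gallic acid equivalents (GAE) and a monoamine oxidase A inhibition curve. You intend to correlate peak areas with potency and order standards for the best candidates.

Possible cause: An inhibitor may be missing from your peak table. Apple thaumatin-like protein can persist in clarified extracts, and its fraction inhibits monoamine oxidase A. Variation in protein can blur real correlations or favour an inactive phenolic.

Check: Resolve the equivalent of 20–35 mg of flesh by reducing 15% SDS-PAGE, including a lane of sample buffer. A strong Coomassie band at about 33 kDa fits this protein, although identification requires mass spectrometry.

Remedy: Separate before shortlisting. On Superdex 75 under non-denaturing conditions, expect protein at roughly 0.6 column volumes and phenolics at roughly 0.9 and 1.3. Recover retained phenolics with 1 mL of 1 M NaOH, neutralising quickly because alkali degrades them. Confirm that the phenolic pools lack the band, then repeat their GAE measurements and HPLC profiles. Test pools, protein and unfractionated extract against matching blanks, and choose candidates from the active, protein-free pools.

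Limits: Only one cultivar underlies this advice, so check yours. An active protein fraction may also owe some of its effect to bound phenolics.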